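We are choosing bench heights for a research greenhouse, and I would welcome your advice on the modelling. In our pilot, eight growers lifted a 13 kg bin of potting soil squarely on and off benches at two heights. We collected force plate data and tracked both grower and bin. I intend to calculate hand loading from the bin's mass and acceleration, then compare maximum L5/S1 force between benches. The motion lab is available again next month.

The standard calculation gives each hand F = −(m/2)(a − g), from bin mass, acceleration and gravity, but it wrongly assumes full hand support while the bench still takes some weight. Peaks in the outer quarters of handling tend to be too large, by as much as 25% or so, and to come early at pickup and late at placement. The error can vary with height, which could distort your comparison.

Start by screening the pilot. Define each handling phase from the bin's vertical path, quarter it, and extract early and late peaks separately. Distrust them wherever the vertical pelvis residual exceeds 5% of peak net external force, even if its whole-phase average looks good. Mid-phase loads are more dependable, but cannot stand in for the maximum.

Next month, record six-axis handle loads together with ground reactions. Convert them to laboratory coordinates using the bin markers, and apply them in place of the bin's mass. Not every lab finds the same bias, so compare both calculations at each height, and choose benches using the measured version.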